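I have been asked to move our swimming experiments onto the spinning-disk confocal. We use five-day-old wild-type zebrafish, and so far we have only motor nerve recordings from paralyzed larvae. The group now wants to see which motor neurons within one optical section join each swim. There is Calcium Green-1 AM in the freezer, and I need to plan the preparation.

Most people would first clear away muscle so that dye reaches the cord. But that risks loading interneurons, which optical sectioning cannot identify for me, and cutting the motor axons thought to take up the dye. I should remove only skin and allow a full hour for loading.

I will dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), then dilute it 1:50 in Ringer's. Under 0.02% tricaine, I will peel both sides of the midbody and bathe the intact muscle for that hour in darkness. After rinsing, I will paralyze with 0.1 mM α-bungarotoxin, wash out the tricaine, and image near 20 Hz alongside the nerve recording.

I expect most local motor neurons to load, with little sensory labeling. That expectation rests on limited evidence from a substitute dye, so I will load Rhod-2 AM identically in borrowed larvae with GFP motor neurons. Counting green cells with dye, and dyed cells without green, will tell me my coverage and contamination.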